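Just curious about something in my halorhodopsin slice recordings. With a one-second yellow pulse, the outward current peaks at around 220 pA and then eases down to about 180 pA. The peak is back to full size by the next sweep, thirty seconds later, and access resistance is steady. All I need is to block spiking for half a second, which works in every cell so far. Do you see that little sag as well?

I don't make recordings myself, but that sag is well known for halorhodopsin, and a drop of about 18% over one second is quite ordinary. With full recovery between sweeps and steady access resistance, nothing here needs fixing.

Most of it is probably the pump itself. When the light comes on, all the molecules are ready to cycle, and under continued illumination some collect in a long-lived intermediate that doesn't pump. They return in the dark, which is why your peak is back thirty seconds later. The sag generally grows with brighter light and longer pulses.

Your half-second block ends while the current is still somewhere between 220 and 180 pA, and it works in every cell, so I'd keep the light level and sweep interval as they are. If you later need many seconds of silencing or much closer pulses, use the lowest intensity that reliably stops firing, and try a brief blue or violet flash between pulses to speed recovery.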